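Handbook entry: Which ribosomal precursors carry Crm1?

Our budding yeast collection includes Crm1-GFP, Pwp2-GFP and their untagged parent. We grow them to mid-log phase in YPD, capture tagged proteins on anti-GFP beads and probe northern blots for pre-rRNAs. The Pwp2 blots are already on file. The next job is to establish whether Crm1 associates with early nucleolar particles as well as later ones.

Leave our Tris/acetate/magnesium/Triton buffer on the shelf. Although good for assembly factors, it can lose every Crm1-associated pre-rRNA, including 35S.

1. Prepare 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and protease inhibitors. Include everything, because the decisive ingredient is unknown. Added Ran is unnecessary.
2. Chill cells for five minutes with 0.1 mg/ml cycloheximide to stall translation. Break them in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide.
3. To establish binding conditions, combine 250 µl cleared extract (15 A260 units) with 500 µl phosphate buffer, RNase inhibitor and NP-40 Alternative at 0.2% final.
4. Bind to 25 µl beads for two hours at 4°C. Wash four times in phosphate buffer with 0.2% NP-40 to remove unbound material.
5. Blot one fifth to verify capture, and extract RNA from the rest.

Expect 35S, 27S, 20S and 25S above the untagged control. If the known pre-40S and pre-60S cargoes are missing, absent 35S tells you nothing.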